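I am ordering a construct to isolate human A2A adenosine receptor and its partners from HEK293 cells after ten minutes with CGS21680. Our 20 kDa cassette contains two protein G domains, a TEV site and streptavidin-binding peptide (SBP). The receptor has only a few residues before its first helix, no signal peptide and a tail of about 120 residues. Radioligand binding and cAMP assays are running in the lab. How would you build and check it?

Most people would attach the cassette to that long tail and confirm antagonist binding. The construct would pass, yet its agonist EC50 for cAMP would be around twenty times too high, probably because Gs coupling suffers.

Use the N-terminus, which preserves A2A signalling even though it is short and lacks a signal peptide. After the promoter, Kozak sequence and start codon, encode the protein G pair, TEV site, SBP and entire receptor, keeping the native stop.

Determine Kd and Bmax in about three stable clones and in untagged controls. Compare similarly expressing lines, as excess receptor can compensate for bad coupling. Record complete CGS21680 cAMP curves, since one high dose can miss the problem. Divide the tagged EC50 by the untagged EC50, and accept a value near one, given clonal spread, with similar plateaus.

Now extract with dodecyl maltoside and purify through IgG, TEV cleavage, streptavidin and biotin, alongside untransfected cells. Measure surface delivery too, because some partners will belong to immature intracellular receptor.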